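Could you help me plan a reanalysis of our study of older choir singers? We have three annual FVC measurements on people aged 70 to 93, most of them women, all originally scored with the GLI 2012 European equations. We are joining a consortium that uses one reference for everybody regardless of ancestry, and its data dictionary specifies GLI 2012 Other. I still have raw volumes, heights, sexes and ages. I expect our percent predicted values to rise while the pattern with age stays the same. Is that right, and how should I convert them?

Yes, that is right, and a routine conversion will do.

The time to worry is when a reference has been refitted to pooled data with constant group weights while the mix of groups changes with age. Its age curve can absorb that change and leave the range of the group predictions. This apparently happened with GLI 2023, whose FVC at average height exceeds the 2012 European prediction after about 78 in women and 91 in men, lowering percent predicted there.

Your consortium specifies GLI 2012 Other. It averages the four groups and uses the same age curve as the European equation. Within each sex, its prediction is a fixed fraction of the European one, so the two cannot cross.

1. Confirm that ages are in years, heights in centimeters and volumes in liters. Use the age at each visit.

2. Run every visit through a GLI 2012 calculator with the group set to Other.

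3. Calculate percent predicted as 100 × measured FVC / new prediction. Multiplying the old percentage by European prediction / Other prediction gives the same answer.

4. Check that the ratio of new to old percentages is above one and constant within each sex, apart from rounding. Any exception points to a data entry or coding error.

5. Obtain fresh z scores and lower limits of normal from the calculator. They also depend on the reference's spread, so do not rescale them with that ratio. Some borderline singers may move into the normal range.

6. Run your planned longitudinal analysis. Each singer's proportional change in percent predicted will be identical, while changes in percentage points will scale by the constant for that sex.

Send the consortium the converted values with the raw volumes and the equation's full name. Include the usual caution that reference data are sparse in the very old. The switch requires no extra correction for age.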